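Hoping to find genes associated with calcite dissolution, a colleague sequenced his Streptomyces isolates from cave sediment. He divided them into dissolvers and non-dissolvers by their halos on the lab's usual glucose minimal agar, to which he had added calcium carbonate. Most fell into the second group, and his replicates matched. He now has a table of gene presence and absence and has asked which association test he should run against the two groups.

Whether a cave Streptomyces makes a halo depends on sugar and base medium together: glucose aids clearing on dilute nutrient agar but can block it on minimal agar. Most of his real dissolvers could therefore be sitting in the comparison group, and no association test will repair those labels. Replicates would simply repeat the suppression.

He should first rescore every isolate on sugar-free agar made from 10 g agar, 2 g CaCO₃, 0.5 g each of L-asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O per litre. Alongside it he needs identical plates with 5 g/l glucose, plus uninoculated controls. After four weeks at 28°C, he should note growth and clearing in separate columns.

A halo on either medium establishes laboratory capacity, while the remainder have only shown no detectable dissolution on these two. Evidence for the glucose effect is limited, so he should count the isolates that switch in each direction. He can then run the gene analysis on the revised groups, retaining each medium's result as its own trait.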